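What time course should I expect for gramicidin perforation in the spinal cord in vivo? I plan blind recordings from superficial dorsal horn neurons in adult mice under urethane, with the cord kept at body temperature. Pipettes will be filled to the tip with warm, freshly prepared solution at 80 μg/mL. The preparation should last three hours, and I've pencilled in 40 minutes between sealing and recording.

Best answer: Ask where that 40 minutes came from. Waiting times tend to travel with a technique's name even when the conditions change. If the process runs faster in its new setting, the old allowance adds few successes and makes every failure expensive.

Your figure fits slice work, but your conditions are closer to those used in living mouse cortex. There, warm, fresh gramicidin at 80 μg/mL takes series resistance down to about 50 MΩ within 10 minutes, and patches that haven't reached 100 MΩ by then reportedly never become usable. I suspect you'll also see early successes and lasting failures, in which case each failure would waste half an hour. The cortical evidence is thin, though, and nobody has isolated what makes it fast, so spinal neurons could differ.

To find out, plot resistance every minute from gigaseal for all your first attempts, and start recording as soon as it levels off below 100 MΩ. Let a few laggards run the full 40 minutes. If most patches fail, remake the solution first. Keep a longer wait only if those laggards give usable recordings, and otherwise abandon any patch above 100 MΩ at 10 minutes.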